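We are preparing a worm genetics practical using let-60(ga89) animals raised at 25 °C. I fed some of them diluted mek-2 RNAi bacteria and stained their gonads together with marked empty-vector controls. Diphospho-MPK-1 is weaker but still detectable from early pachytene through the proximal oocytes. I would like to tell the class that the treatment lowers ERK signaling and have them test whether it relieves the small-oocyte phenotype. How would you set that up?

Your interpretation is sound, so run it as a straightforward suppression experiment. Staining and output can part ways when a change is restricted to the loop, or possibly when the missing protein is an ERK substrate that also provides feedback. You are depleting MEK-2, the kinase that directly activates MPK-1, and the decrease includes early pachytene, where Ras is thought to cause the defect. Expect larger oocytes.

Prepare synchronized let-60 and wild-type animals on both empty vector and your present RNAi dilution. Keep the temperature and feeding time the same as for your staining, and use several plates per condition. Code the plates so that students score them blind.

Have the class photograph adults of matching age by DIC and measure the areas of oocytes at the same positions in one arm per worm. They should average within each animal before comparing treatments. Rehearse once with the batch of bacteria you will use, because a strong knockdown can arrest germ cells in pachytene and leave few oocytes to measure.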